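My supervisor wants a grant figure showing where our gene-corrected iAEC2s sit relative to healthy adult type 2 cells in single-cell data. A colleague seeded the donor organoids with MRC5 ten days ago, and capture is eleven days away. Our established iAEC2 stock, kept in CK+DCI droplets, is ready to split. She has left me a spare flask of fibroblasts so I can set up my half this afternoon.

Today I'll only maintain the stock. These cells need roughly a week to reach the confluence that donor organoids reach in three, so I'll plate the sequencing wells in four days. They will be feeder-free. Adding her fibroblasts would look well controlled, yet seven days of exposure can cut SFTPC and produce a KRT17-positive transitional population, which I might then blame on incomplete correction. What I can safely match is medium, confluence and harvest date. My legend must say that only the donor cells had feeders and 21 days.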